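Dear student,

A test pushed far beyond its tipping point gives the same answer for very different samples.

Membrane biochemists meet this when judging a protein's attachment to lipid rafts by detergent extraction. At body temperature, weakly and firmly attached proteins both dissolve, while in the cold both resist. Differences emerge at an intermediate temperature, around 20°C.

Parasitologists meet it when interferon sends defence proteins onto a parasite's vacuole. A kinase that hinders this coating can seem inert under strong induction, possibly because its targets overwhelm it. Near threshold, its effect shows. Both tests discriminate best near their transitions.

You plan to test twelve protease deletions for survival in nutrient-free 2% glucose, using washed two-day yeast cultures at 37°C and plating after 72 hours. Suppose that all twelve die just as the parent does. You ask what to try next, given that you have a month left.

You too have one extreme setting, where partial effects can disappear. Glucose is your warmth or interferon, and at 110 mM it far exceeds the roughly 10 mM needed for full killing. The excess may bypass individual pathways, so you could dismiss a protease that matters.

Lower the glucose next, since an equally lethal dose can reveal three logs of hidden protection. Unlike the parasitologists, keep the full response. Titrate the parent, take the first dose on the killing plateau, and retest all twelve there beside 110 mM before calling any dispensable.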